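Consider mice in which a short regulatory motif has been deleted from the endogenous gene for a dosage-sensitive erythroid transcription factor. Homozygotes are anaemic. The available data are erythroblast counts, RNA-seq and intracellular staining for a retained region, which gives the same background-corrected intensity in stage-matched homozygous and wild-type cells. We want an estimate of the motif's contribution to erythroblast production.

Write output as Y = f(P, a), where P is protein abundance and a is activity per molecule. A deletion can change both. If it disrupts self-repression, P may double or triple and mask a fall in a, which calls for deletion-over-null animals to bring P nearer normal.

Here, staining gives (mutant − background)/(wild type − background) = 1. With P fixed, the difference in Y reflects the change in a. Compare homozygotes directly with wild-type littermates, and report the fractional loss as 1 − (mean mutant count/mean wild-type count), with a confidence interval.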